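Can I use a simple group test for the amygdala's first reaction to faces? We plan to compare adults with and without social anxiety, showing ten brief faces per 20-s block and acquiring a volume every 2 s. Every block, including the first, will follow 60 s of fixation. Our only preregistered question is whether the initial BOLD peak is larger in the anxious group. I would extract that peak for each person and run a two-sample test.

Yes, that test suits your question.

Trains of brief stimuli can be misleading when you compare how well groups maintain their responses. Each stimulus is followed by an undershoot, and in a linear model these add together and pull down the later part of a long block. Two groups can then start alike and reach different plateaus without either adapting. Someone claiming a habituation difference would need to inspect the post-block signal and, if it differed, try comparing subgroups matched on it.

Your outcome is the initial peak, which arrives before those undershoots have built up. The minute of fixation also lets the previous block's response settle, so you can proceed in the normal way.

1. Define the amygdala anatomically or from independent data, so that voxel selection does not favour either group.

2. Apply your usual preprocessing and motion criteria, and extract the region's mean timecourse around each block.

3. Calculate a baseline, B, as the mean signal at −4, −2 and 0 s relative to block onset. Convert each sample, S, to percent change with 100 × (S − B) / B.

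4. Average the blocks within each participant. Plot the curve pooled over both groups to confirm that 4–6 s captures the initial peak, without looking at which window separates the groups best.

5. Average the samples in that window to obtain one value per person.

6. Compare those values with Welch's t-test, and report the mean difference with its confidence interval.

There is no reason to discard participants to equalize their post-block dips, or to book extra scans of isolated faces. Run the comparison as preregistered, and if the anxious group's values are reliably higher, conclude that its initial amygdala BOLD response to faces is larger.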